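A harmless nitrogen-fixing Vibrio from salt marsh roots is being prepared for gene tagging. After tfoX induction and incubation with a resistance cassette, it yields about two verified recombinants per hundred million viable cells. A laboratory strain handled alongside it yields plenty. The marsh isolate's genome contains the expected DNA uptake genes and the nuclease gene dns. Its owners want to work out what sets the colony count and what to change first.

A colony requires a competent cell, surviving donor DNA and successful integration. Roughly, colonies = N × c × s × r, where N counts viable cells, c is the competent fraction, s is DNA survival and r covers the remaining steps. Frequency is therefore f = c × s × r, and a low value cannot identify the small factor.

Deleting dns targets s. However, c requires both TfoX and QstR, and inducing the first does not guarantee enough of the second, which often depends on quorum sensing. Supplying both takes only a plasmid swap, so try that first.

Compare empty vector, tfoX and an inducible tfoX-qstR operon in replicate, using 300 ng of donor with strain-matched 3 kb arms. Calculate the gain as mean log10 f with both genes minus mean log10 f with tfoX. Report zeros as below 1/N.

A gain near two means a hundredfold rise and suggests limiting QstR. The laboratory strain should barely move. Support comes from very few strains, so let this comparison decide. If counts stay low, check quorum sensing and competence transcripts, pursuing Dns if induction is normal.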